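A gene-silencing hairpin that barely dims a fluorescent reporter is easily dismissed as weak. If its target lies far along a long insert, however, it may work well on a shorter one. Continued translation or RNA folding probably accounts for the discrepancy.

Someone who keeps choosing the poorer of two options after their rewards reverse is scored as exploring. Often that option is simply the old favourite, and habit is responsible. In both cases, the number depends partly on something it was never meant to measure.

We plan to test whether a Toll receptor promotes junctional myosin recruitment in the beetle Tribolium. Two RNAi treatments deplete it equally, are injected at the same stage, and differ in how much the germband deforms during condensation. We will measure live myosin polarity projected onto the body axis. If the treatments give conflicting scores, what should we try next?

The treatments differ in a physical property that could feed into the score, and such a property can separate groups whose underlying activity is equal. Junction direction corresponds to target position or habit. In Drosophila, a tissue-scale pull can rotate myosin-rich junctions towards an axis and raise projected polarity without recruitment. The better-aligned beetles might thus seem to have escaped knockdown. Fly results are themselves mixed, so this is a suspicion to test.

No new construct is needed, because the same movies can settle it. Fit each cell's junction intensities to m + a·cos2θ + b·sin2θ, where θ is junction angle. Compare the unprojected amplitude, √(a² + b²), and its rate of change among both treatments and controls. Analyse orientation separately. If alignment explains the conflict, the treatments should disagree only after projection.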